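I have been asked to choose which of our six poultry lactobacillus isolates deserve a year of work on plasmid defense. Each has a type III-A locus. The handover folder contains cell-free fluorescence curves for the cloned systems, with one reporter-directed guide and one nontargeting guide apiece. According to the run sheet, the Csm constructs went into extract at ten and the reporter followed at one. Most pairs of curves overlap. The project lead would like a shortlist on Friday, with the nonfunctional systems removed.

Before I remove anything, I need to know whether overlapping curves mean an inactive system. Ten to one is three hours of pre-expression. That would sharpen a Cascade assay, but it can wipe out repression by perfectly functional Csm. A shortlist built on this folder could exclude our best isolate, so my first job is a rerun with every plasmid present from the start.

I also need to map the guides. An active complex can miss at a site late in the message, so I want several early targets per system. I will avoid flanks that pair with the crRNA tag, since those prevent Cas10 activation. The support for these site preferences is slight, which is another reason to try several. Each system also gets nontargeting and template-strand guides.

For each 12 µL reaction, I will combine mix, 1 nM Csm-Cas6-array plasmid and 0.5 nM reporter in one sitting, along with 0.2 nM polymerase plasmid and 0.5 mM IPTG for T7 expression. Two 5 µL aliquots go directly into the reader for 16 hours at 29°C.

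My endpoint score will be (targeting − blank)/(nontargeting − blank), where the blank is plain mix. I need three independent experiments for Welch's t-test, and template-strand scores should sit around one.

Systems that repress go on the shortlist, though defense must still be tested in the isolates, and I will not know whether RNA or DNA cleavage caused the drop. The others get marked unresolved and receive new early guides. A mature crRNA that bypasses Cas6 is a fallback of uncertain value.

Nobody knows why the timing matters or how widely the effect extends. If we ever want the old schedule back, I will compare both with a working guide and separate nontargeting controls. On Friday I will deliver the rerun plan and explain why no isolate can be excluded yet.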